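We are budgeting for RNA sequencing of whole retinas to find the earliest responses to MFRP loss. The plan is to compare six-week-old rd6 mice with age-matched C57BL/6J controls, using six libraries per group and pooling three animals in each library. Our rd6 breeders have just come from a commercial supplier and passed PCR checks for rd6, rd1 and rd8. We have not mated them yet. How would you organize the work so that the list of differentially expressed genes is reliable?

Start with the breeders, because commercial rd6 mice can carry *Pde6b* rd10, which an exon 7 assay for rd1 cannot see. Carrier pairs yield about one quarter homozygotes, and these have essentially no outer nuclear layer at your collection age. Pooling would conceal them while depleting rod transcripts, and you would misread that as a response to MFRP loss.

1. Sequence a separate *Pde6b* exon 13 amplicon from each breeder. In the coding-strand Sanger trace, position c.1678 shows C in wild-type mice, both C and T in carriers, and only T in homozygotes.
2. Mate only the rd6 homozygotes that lack rd10, rd1 and rd8. Keep their DNA, and screen any replacements.
3. Scan the pups by OCT at four weeks and again at six, before dissection. A subset with detached or very thin retinas points to an additional mutation, possibly one outside your panel.
4. Resolve any such outliers before pooling, using whole-genome sequencing of affected and unaffected relatives if necessary.

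The frequency of this contamination is unknown, but checking your own animals costs far less than repeating the libraries.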